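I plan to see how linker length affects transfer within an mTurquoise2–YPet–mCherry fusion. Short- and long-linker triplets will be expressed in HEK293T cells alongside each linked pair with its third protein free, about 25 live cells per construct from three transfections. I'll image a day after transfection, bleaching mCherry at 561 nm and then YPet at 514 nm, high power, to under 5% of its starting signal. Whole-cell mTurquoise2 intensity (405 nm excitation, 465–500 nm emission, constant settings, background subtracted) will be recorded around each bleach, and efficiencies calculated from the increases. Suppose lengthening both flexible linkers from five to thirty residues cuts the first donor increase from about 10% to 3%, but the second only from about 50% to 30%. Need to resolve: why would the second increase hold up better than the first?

An excited mTurquoise2 can decay by itself, transfer to neighbouring YPet, or transfer directly to mCherry. Bleaching mCherry removes only the direct route, since onward transfer from YPet does not itself quench the donor. Bleaching YPet then removes the remaining route. With short linkers, donor intensity goes from 1 to 1.10 to 1.65, giving transfer rates, relative to intrinsic decay, of 0.15 to mCherry and 0.50 to YPet. With long linkers, it goes from 1 to 1.03 to 1.34, giving about 0.04 and 0.30. By the sixth-power law, effective distances have grown by roughly 25% and 9%, which is reasonable for flexible coils.

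During the intense 514 nm bleach, some YPet could become a cyan emitter excited at 405 nm, adding a linker-independent increase. To explain the contrast, however, this would have to supply over 20 percentage points of both second increases. With one YPet per bright mTurquoise2, a few points is more plausible. The linked mTurquoise2–mCherry pair with free YPet reveals any such offset, including changes in cellular background.

A day after transfection, some mCherry will also still be immature. That reduces the first increase in both constructs by a similar factor, so it cannot explain the steeper fall.

The second increase most likely holds up because of geometry. Transfer to YPet spans one linker and gains 25 residues, which coil and still allow frequent close approaches. Direct transfer to mCherry spans both linkers and the YPet barrel, gains 50 residues, and loses proportionally more of its close conformations. The apparent stepwise efficiencies therefore fall from about 9% to 3% for mCherry, but only from 33% to 23% for YPet, as expected for real transfer to a distant and an adjacent acceptor.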